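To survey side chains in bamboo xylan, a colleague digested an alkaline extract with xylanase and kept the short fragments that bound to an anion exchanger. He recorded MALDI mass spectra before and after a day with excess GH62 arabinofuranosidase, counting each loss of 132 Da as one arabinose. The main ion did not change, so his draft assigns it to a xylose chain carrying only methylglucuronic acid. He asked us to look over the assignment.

These fragments are both short and acidic, so any arabinose could easily sit on the xylose next to the one bearing methylglucuronic acid. In that position, as beside another arabinose, it can withstand a long incubation with excess GH62. Arabinose and xylose have identical masses, so a surviving side chain would simply be counted as extra backbone. The unchanged ion therefore fits either structure.

He should incubate fresh aliquots separately with GH51, GH62 and buffer, using a substrate with isolated arabinose as an activity control. Loss of 132 Da with GH51 alone would point to crowded arabinose and a shorter backbone than he reported. No loss with either would leave absent or capped arabinose as possibilities. A GH3 known to remove xylose caps can help there, although crowding may also impede it. Removing the acid first is unreliable, because GH115 glucuronidase can be blocked by the same arrangement.

This behaviour has not been consistent across laboratories, so he should verify it with his enzymes on known isolated and adjacent substitutions. The final assignment needs tandem mass spectrometry or NMR.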